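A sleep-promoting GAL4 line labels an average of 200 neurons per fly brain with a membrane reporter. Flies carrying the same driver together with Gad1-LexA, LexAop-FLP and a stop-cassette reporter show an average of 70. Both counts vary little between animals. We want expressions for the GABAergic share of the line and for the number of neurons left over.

Let P count the parent cells, G of which are GABAergic. The intersection, a different genotype with another reporter, misses M of those, includes W non-GABAergic parent cells and adds X outside cells. Its count is therefore I = G − M + W + X.

Thus I/P equals G/P, and P − I equals P − G, only if these errors vanish or cancel. X can be large, and replication cannot remove it.

Instead, stain parent brains for GABA and count G directly among reporter-positive cells. Calculate G/P and P − G per brain. Until then, report 200 and 70 separately.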